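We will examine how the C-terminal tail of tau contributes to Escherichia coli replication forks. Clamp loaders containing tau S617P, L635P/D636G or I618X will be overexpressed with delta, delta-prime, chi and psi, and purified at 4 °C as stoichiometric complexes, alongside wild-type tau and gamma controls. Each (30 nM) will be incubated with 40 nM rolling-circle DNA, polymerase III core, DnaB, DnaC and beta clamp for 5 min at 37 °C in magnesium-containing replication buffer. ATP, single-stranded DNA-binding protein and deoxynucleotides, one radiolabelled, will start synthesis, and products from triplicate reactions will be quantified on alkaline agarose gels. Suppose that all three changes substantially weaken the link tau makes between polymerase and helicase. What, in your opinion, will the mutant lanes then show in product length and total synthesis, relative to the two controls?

The expected result is that all three mutants give shorter products and less total synthesis than wild-type tau, shifting towards the gamma control. Tau connects polymerase III to DnaB, which allows fast unwinding and keeps the polymerase at the fork. Weakening that connection makes forks slower and more prone to interruption.

Less synthesis could also come from preparations that are simply poor at loading clamps. For that to explain the result, however, the changes would have to disable machinery far from where they lie. ATP hydrolysis, assembly and clamp loading depend on domains I–III, whereas residues 617–636 lie at the end of the separate polymerase-binding domain. Gamma lacks that entire region and still loads clamps well. The mutants are also purified cold as stoichiometric complexes alongside the controls, which argues against gross misfolding or selective handling damage. General inactivity in all three is therefore unlikely.

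The coupling interpretation stands. Wild-type tau should give the strongest incorporation and long leading strands near the top of the gel, roughly tens of kilobases depending on reaction time. Gamma should give much shorter products and a weaker signal. The mutants should fall well below wild type on both measures, lying close to gamma if coupling is nearly abolished and somewhat above it if some persists. I618X may be the most gamma-like because it removes the tail, but the supposition does not fix an order among the three.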